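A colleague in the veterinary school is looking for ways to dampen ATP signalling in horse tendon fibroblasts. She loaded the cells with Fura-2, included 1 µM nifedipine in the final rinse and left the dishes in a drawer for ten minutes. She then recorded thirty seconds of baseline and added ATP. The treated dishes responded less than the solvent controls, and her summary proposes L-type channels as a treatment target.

The recordings begin too late to support this proposal. Nifedipine can elevate Ca²⁺ in some non-excitable cells, and any such event happened in the drawer. A lasting elevation would be subtracted as baseline, while a passing one might leave less stored Ca²⁺ for ATP to release. Evidence for the effect is sparse, so these tendon cells need their own test.

She should begin by exchanging 50 mM of the bath NaCl for KCl, then giving ATP to confirm that the cells respond. If ATP works and potassium does not, L-type involvement is unlikely.

Next, she should image fresh dishes for two minutes in plain buffer and throughout five to ten minutes of light-protected 1 µM nifedipine. Subtracting each cell's pre-drug mean from its 340/380 ratio gives a change to compare with solvent runs.

If that stays flat, she can add ATP with the drug present. If it climbs, she needs a structurally unrelated blocker, also checked alone, that reduces both the potassium and ATP responses. Subtracting a nifedipine-only trace would not correct for depleted stores.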